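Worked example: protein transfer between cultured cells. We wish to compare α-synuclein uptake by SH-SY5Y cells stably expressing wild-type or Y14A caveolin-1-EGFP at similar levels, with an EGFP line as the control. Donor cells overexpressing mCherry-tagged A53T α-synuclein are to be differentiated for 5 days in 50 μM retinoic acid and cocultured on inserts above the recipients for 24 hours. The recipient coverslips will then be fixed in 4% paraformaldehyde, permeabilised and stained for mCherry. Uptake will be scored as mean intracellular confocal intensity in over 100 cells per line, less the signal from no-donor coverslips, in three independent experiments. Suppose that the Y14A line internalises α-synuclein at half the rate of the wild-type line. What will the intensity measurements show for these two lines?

Let's write the signal as background plus whatever has entered and not yet been cleared. Both lines sit beneath the same kind of donors and take up only a small share of the released material, so they see essentially the same supply. The mCherry stain ignores endogenous α-synuclein, and each line's no-donor coverslips remove autofluorescence, nonspecific staining and any EGFP bleed-through.

Now we ask whether clearance really cancels, since one 24-hour measurement mixes entry with breakdown. If breakdown is slow, the signal sums uptake over the day. If it is fast, the signal approaches uptake rate divided by the clearance constant. Either way, halving entry halves the signal when clearance is shared. To erase the difference, Y14A cells would need to clear the label about half as fast even in the rapid-turnover case, and the disparity would need to be greater with slower turnover. Caveolin can influence trafficking, but we have the same parental cells with similarly expressed constructs differing at one residue, and nothing suggests a change that large. Moreover, mCherry is fairly resistant to lysosomal breakdown, which pushes our readout towards cumulative uptake.

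What might the subtraction miss? Donor protein stuck to the cell surface is absent from no-donor coverslips, and an equal coating on both lines would pull their ratio towards one. If it contributed a tenth of the wild-type signal, we would read 0.55 instead of 0.50. Scoring the cell interior in confocal sections should keep it a modest effect of that kind.

We therefore expect the Y14A line to show roughly half the background-subtracted intracellular mCherry intensity of the wild-type line. The raw intensities will be less than twofold apart because both include background, but the corrected values should reflect the difference in uptake.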